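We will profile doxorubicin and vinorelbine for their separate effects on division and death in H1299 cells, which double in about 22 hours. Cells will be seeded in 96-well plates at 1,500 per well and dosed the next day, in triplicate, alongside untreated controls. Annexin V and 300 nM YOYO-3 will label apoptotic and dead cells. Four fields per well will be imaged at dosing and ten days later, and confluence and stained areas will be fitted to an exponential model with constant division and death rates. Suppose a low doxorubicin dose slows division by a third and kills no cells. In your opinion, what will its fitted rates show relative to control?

An exponential fit infers net growth from the change in confluence, then uses stained area to separate division from death. Two time points can suffice, provided growth stays exponential between them.

Here it cannot. A well holds very roughly 40,000 cells, so about 2,000 cells at dosing allow only four or five doublings. Controls will fill the well in about four days. Cells dividing a third more slowly double every 33 hours and will fill it in about six. By day ten, both will be confluent, and the images cannot reveal which arrived first.

The fitted division rate will therefore be about the same as control, with both badly underestimated, and the dose will appear to have no cytostatic effect. Crowding and exhausted medium will also cause death in both groups. Controls may show more because they saturated earlier, making doxorubicin look protective.

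Move the endpoint to about 72 hours, or image every few hours and fit only the period before confluence.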